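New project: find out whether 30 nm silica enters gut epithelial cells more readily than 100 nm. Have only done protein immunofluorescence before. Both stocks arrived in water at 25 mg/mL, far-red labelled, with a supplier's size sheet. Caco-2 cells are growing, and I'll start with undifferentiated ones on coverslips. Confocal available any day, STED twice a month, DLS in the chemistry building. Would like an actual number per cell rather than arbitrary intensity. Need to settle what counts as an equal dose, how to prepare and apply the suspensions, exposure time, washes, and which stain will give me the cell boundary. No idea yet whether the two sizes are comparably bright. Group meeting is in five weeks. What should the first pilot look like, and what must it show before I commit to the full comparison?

Your pilot should establish whether you can detect single particles of both sizes, since counting depends on that.

In week one, image dilute particles on glass and measure intensity per spot. Run DLS in water and complete medium at zero and four hours, including a medium blank, as serum proteins can mask the 30 nm particles.

In weeks two and three, expose subconfluent cells for four hours. Match particle number, because equal mass gives 37 times more small particles. Try 10⁹, 10¹⁰ and 10¹¹ per mL, where the middle dose is roughly 0.3 µg/mL for 30 nm and 10 µg/mL for 100 nm. Bath sonicate the stocks and dilute into complete medium just before use. Keep the serum in. Without it, silica that looks fine by DLS can form large clumps on cells, which saturate STED detectors and can't be split into countable spots. Include untreated cells, a 4 °C control and particle-free ultrafiltrate to reveal free dye.

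Wash three times with PBS, fix in 4% formaldehyde, and outline cells with green wheat germ agglutinin (5 µg/mL, ten minutes) without permeabilising. Take z-stacks of about 30 cells per condition. Book STED now to check whether spots hide clusters, and repeat in week four.

Commit if both sizes give discrete spots without large clumps on the cells, singles are detectable, and internal signal clearly exceeds the controls. Endosomes collect several particles, so estimate numbers by dividing spot intensity by the single-particle value at identical settings. If 30 nm singles are too dim, calibrate against suspensions of known concentration and report particle equivalents.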